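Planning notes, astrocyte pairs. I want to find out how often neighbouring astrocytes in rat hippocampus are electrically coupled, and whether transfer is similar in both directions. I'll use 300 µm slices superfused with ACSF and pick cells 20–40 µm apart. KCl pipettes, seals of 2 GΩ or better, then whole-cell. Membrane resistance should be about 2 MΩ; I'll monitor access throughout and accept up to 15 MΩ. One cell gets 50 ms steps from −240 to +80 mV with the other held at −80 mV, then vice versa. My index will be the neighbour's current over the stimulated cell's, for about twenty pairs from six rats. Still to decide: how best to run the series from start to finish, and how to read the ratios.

I'll run interleaved steps in both directions, average repeats, check access before and after, and count a pair as coupled when the neighbour's opposite-signed current scales with the step and clearly exceeds noise. Slopes give the ratios, which I'll summarize by rat.

Could extracellular spread mimic coupling? Roughly 10 nA gives only about 0.1 mV at 30 µm, a ratio near 0.05%. Junctions of tens of megohms should give roughly 0.5–1%, so spread is too small to explain such responses.

The ratios index transfer rather than junctional conductance, because most of the command drops across access. Similar ratios at similar access resistances will mean symmetric transfer.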